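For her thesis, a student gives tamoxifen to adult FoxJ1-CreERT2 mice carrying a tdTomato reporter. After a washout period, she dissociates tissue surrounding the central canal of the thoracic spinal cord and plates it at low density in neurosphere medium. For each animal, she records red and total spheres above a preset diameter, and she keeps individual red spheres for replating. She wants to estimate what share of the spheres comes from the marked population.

**Question 1. When does labeling ependymal cells fail to yield labeled spheres, and does that apply here?**

It fails at the adult lateral ventricle. Electroporation there mostly marks FoxJ1-positive surface cells and essentially misses the sphere-forming lineage, leaving only short-lived fluorescent clusters of 5-10 cells. Her tissue comes from the spinal cord, where FoxJ1-positive cells do form spheres. Her driver suits the question, and she can keep it.

**Question 2. How should she calculate the share?**

She should divide red spheres by total spheres for each mouse, using the same diameter threshold for both counts. She then reports the mean and the spread across animals, treating the mouse as the replicate. Because tamoxifen may not induce recombination in every FoxJ1-positive cell, an unlabeled sphere does not necessarily have a different origin.

**Question 3. What may she conclude if the red spheres form new spheres over successive passages?**

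She can accept the usual interpretation that the marked population includes cells that self-renew in culture. Her planned replating is the appropriate check, and no change of labeling strategy is needed.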